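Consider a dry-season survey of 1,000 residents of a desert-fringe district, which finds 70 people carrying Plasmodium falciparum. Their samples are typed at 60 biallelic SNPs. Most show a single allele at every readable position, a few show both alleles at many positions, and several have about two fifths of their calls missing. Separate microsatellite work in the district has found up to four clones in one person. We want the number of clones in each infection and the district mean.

Each blood-stage clone carries one allele per locus. If an allele has frequency p, then m unrelated clones all carry it with probability p^m, and all carry the alternative with probability (1 − p)^m. Ignoring calling errors, a heterozygous call therefore has probability

H = 1 − p^m − (1 − p)^m.

For independent loci, a wholly homozygous sample has likelihood L(m) = (q₁ × q₂ × … × qₖ)^m, where each q is the frequency of the allele seen at one of its k called loci. This falls as m rises, which suggests that any generous upper bound should be safe.

That argument assumes known frequencies and a converged fit. THE REAL McCOIL's categorical method estimates frequencies and clone numbers together, sampling m between 1 and maxCOI. In practice, single-clone samples at low transmission occasionally land near a generous cap, particularly those with many missing or minor-allele calls. Missing calls remove factors from L, but the full cause is unsettled, and poor frequencies or poor convergence may contribute.

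With cap C and n samples, each such error can add up to (C − 1)/n to the mean. Here that is 0.27 for C = 20 but only 0.04 for C = 4. The procedure follows from this.

1. Set maxCOI to 4, the independently supported local maximum, and keep the starting value M0 within it.
2. Check the default minimum of 20 samples per locus against the 70 genotyped infections.
3. Tabulate each sample's missing, heterozygous and homozygous minor-allele fractions.
4. Compare its heterozygosity with H averaged over its called loci, distrusting high estimates that fall far short.
5. Vary the cap and starting value. Treat jumps in homozygous samples as artifacts, and raise the cap if samples reaching it have heterozygosity supporting more clones.

The last step matters because the evidence comes from simulations with known maxima. A tight cap hides complex infections and does not suit high transmission.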